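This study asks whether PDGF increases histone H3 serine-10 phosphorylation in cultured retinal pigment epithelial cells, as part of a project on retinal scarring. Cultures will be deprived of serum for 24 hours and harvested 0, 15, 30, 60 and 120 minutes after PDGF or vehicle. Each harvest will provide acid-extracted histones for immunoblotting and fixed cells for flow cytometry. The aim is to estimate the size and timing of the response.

The primary outcome will be H3K9me2S10ph, measured with an antibody to that combined epitope. Conventional H3S10ph and total H3 will be measured on parallel membranes. Many conventional antibodies fail when lysine 9 is dimethylated, so used alone they could miss a response on those tails, where the EGF-induced rise appears in fibroblasts.

Antibodies will be qualified on nitrocellulose carrying 0.5 and 1 µg of unmodified, K9me2, S10ph and dual-modified peptides. The primary probe passes only if it binds its target exclusively. Membranes will be blocked with BSA and read within each antibody's own linear range. Cytometry must show matching cell cycle profiles, because extra mitoses would inflate the primary outcome.

Fold change will equal (mark/total H3) divided by the mean (mark/total H3) of time-matched vehicle cultures, reported separately for each mark. Pilot variability will determine replication.

The dual mark can rise in retinal cells, but evidence that it dominates the response is narrow, and laboratories disagree. We will therefore examine both time courses before calling phosphorylation unchanged.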